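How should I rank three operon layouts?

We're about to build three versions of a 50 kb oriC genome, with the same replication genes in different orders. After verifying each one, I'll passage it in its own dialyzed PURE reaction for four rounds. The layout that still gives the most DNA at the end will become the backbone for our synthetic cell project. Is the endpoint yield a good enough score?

Best answer: Total yield could pick the wrong backbone. From about two bulk rounds onward, genomes like these accumulate shorter byproducts, so plenty of DNA need not mean plenty of intact genome.

Give all three layouts 8% (w/v) dextran 200,000, on both faces of the membrane and from the first round to the last, to hold those products down. Run a 0.5% agarose gel at each passage, quantify only the full-length supercoiled band, and restart the next reaction at 50 pM. Add up log2(output/input) for each layout, and choose the one with the highest total and clean lanes.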